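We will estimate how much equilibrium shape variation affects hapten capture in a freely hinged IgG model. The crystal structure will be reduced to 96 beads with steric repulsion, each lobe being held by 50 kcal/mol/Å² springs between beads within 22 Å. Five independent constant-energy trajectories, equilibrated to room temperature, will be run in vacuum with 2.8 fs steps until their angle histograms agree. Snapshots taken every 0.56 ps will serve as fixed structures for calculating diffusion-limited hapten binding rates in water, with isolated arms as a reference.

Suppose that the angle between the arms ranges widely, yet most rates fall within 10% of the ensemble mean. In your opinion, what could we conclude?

Let's follow the molecule through each step and see what gets altered. The vacuum removes water's friction, so the lobes swing unrealistically fast. It could collapse an atomistic protein, but our beads have only springs and repulsion, so nothing draws the lobes together. Friction doesn't affect equilibrium probabilities, and agreement among five trajectories supports adequate sampling. The 0.56 ps spacing gives correlated snapshots, but doesn't bias their distribution.

Next, the beads and stiff springs suppress motion within each lobe. That suits a question about hinge geometry, but could the stiffness upset the integration? With beads of roughly 1,500 daltons, a single spring gives a period of around a picosecond. Even if the network shortens that severalfold, 2.8 fs steps are comfortably small.

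Finally, we freeze each shape and put it in water, which removes any motion during capture. A hapten diffusing at roughly 0.5 nm²/ns explores a nanometre-sized site in about a nanosecond, whereas real arms reorient over tens of nanoseconds or longer. The final approach therefore sees an almost stationary antibody. Diffusion between the arms is closer to the hinge timescale, but their competition scales roughly as site radius over separation, perhaps a tenth. Motion would only modify that already modest correction.

We can conclude that, in this model, wide equilibrium variation in arm angle has little effect on diffusion-limited hapten capture, and the ensemble mean represents most conformations to within about 10%. That makes physical sense, because small sites at the arm tips usually remain exposed and well separated. Rare close approaches may give lower rates, and comparison with the isolated arms tells us separately whether assembly imposes an average penalty. The result doesn't give real hinge speeds or extend to bivalent binding of large antigens, where flexibility may matter much more.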